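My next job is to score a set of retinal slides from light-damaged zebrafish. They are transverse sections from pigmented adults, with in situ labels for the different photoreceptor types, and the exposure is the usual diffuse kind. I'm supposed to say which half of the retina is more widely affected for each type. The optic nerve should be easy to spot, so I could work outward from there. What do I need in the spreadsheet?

Each section cuts the retinal cup into an arc, and the rod damage shows up as a short central stretch of weak signal. Which side I call it depends on where I put zero. The nerve exits ventral of centre. If I counted beside it, I'd find rod loss only dorsally, when most of the lesion's length is actually in the ventral half. Probably that's because the band largely occupies the gap between the nerve and the middle.

So my first column must be the full arc length, traced between the margins, and my second is half of that, which fixes zero. Next come the lesion borders. I need a row per subtype, since I can't borrow rod borders for cones. Rod signal tapers, so I'll consistently include whatever has lost at least 50% of its rhodopsin signal.

The last two columns will be dorsal and ventral lesion length, each divided by the half arc and multiplied by 100. Those describe spread, not how many cells died. I'll start by tracing and bisecting every arc.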